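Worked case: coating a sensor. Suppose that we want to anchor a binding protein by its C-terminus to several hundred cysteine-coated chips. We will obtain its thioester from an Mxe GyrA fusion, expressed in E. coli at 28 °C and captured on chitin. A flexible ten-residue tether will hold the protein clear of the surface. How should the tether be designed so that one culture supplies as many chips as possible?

Begin by noticing that the tether's end has two conflicting duties. It must stay attached during production and let go during processing. Wherever stability and release depend on the same chemistry, selecting for release alone tends to select for leakage too.

The accounts for our chips run as follows:

Yield = fusion expressed × fraction intact at harvest × fraction thiolysed × fraction ligated.

Choosing Lys, Arg or Gln from a cleavage table attends to the third term. At 28 °C, however, hydrolysis in the bacteria can reduce the second to 0.5 or 0.6. We could see excellent cleavage on the column and still coat little more than half the expected chips.

The equation cannot identify the best residue, which has to be learned by experiment. For this intein and a flexible tether, Gly is a sound starting point despite its low ranking. It can leave about 90% or more intact and supply tens of milligrams of fragment per litre. Results elsewhere are mixed, so we make a reserve construct and verify the choice.

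We therefore end the tether in Gly, express a pilot for six hours at 25 °C, and estimate early cleavage from mass-corrected fusion and intein bands on a thiol-free gel. After thiol-free binding, we apply 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature, then check the beads for leftover fusion and the eluate for the +124 Da thioester.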